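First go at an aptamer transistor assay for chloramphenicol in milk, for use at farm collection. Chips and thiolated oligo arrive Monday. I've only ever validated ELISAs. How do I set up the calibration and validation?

Validate it as you would a screening ELISA, adding controls for drift, chip variation and temperature. Chloramphenicol is widely banned in food animals, so check your local limit first. The EU reference point for action is 0.15 µg/kg, about 0.5 nM, which is demanding.

1. Reduce the oligo with TCEP, refold, immobilise at about 1 µM overnight and, assuming gold, backfill with 1 mM mercaptohexanol. Prepare scrambled controls too.

2. In binding buffer, run a blank and eight concentrations from 0.01 nM to 1 µM on three chips. Read gate voltage shift, keeping its sign, at a fixed time and temperature, and measure drift with repeated blanks.

3. Repeat in confirmed negative raw milk, spiking before any preparation. Try defatting and dilution, or ethyl acetate extraction if you need more sensitivity.

4. Test spikes at several temperatures from tank cold to fresh milk warm. Chloramphenicol is neutral, so the signal relies on the aptamer changing shape, and with some aptamers temperature can erase or reverse it while binding persists. Calibrate where the response is strong and steady, and hold chips and samples at that temperature on the farm.

5. Freeze the protocol, then test at least 20 different blank milks and the same milks spiked at or below the limit, across days and chip batches. Set a cutoff allowing at most 5% false negatives, and record false positives.

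6. Check florfenicol, thiamphenicol, common dairy antibiotics and storage, then compare farm results with LC-MS/MS, which should also confirm positives.

Treat chips as single use in milk until regeneration is proven. Before Monday, order the scrambled oligo and make sure you have a stable reference electrode.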